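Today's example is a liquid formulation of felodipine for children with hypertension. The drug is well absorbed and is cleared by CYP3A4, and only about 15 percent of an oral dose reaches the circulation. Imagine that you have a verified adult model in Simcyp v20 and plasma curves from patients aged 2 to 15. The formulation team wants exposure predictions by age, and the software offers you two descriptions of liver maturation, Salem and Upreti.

Treat the intestine's maturation as a separate factor, and enter its curve by hand in every run. That means six simulations, with each liver function joined to a maturing gut, a flat gut and a gut carrying the Upreti hepatic parameters.

Why won't two runs do? In this version, Salem arrives with an intestinal curve that starts below adult levels, while Upreti arrives with no intestinal ontogeny at all. You believe you have swapped the liver, but you have also swapped the gut. Felodipine is heavily metabolised there, so a shortage of simulated gut enzyme raises exposure, and the liver takes the blame.

Leave CYP3A5 ontogeny alone, and export enzyme abundance for both organs to see that your edits took effect. Then divide predicted by observed AUC, peak and trough, and regress those ratios on age. You want ratios near one and slopes near zero. If the winning liver function changes with the gut curve, report that these oral data cannot identify hepatic maturation.

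Upreti in both organs deserves a try, but its support is narrow and laboratories disagree. Check it for your own drug.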